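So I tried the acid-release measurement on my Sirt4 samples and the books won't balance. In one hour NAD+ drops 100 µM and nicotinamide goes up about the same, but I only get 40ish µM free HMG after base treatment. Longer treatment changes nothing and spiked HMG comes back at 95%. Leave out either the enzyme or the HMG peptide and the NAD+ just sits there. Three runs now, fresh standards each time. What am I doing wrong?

Probably nothing. With HMG peptides, Sirt4 can really consume more NAD+ than it removes HMG. Sirtuins release nicotinamide before deacylation is complete, and an HMG peptide can stimulate Sirt4 to hydrolyze NAD+ without removing anything. That requires both enzyme and peptide, as you see, so neither blank can subtract it. Your controls also argue against incomplete base release, poor recovery and bad standards.

The quickest test is to quantify acylated and deacylated peptide from the same reaction by HPLC or LC-MS. Quench at 0, 15, 30 and 60 minutes with 1% formic acid, skip the base, and compare with synthetic standards.

About 40 µM deacylated peptide at one hour would mean the reaction is partly uncoupled, at roughly 2.5 NAD+ per deacylation. About 100 µM would mean the HMG is ending up in a form your assay misses, which a free HMG spike wouldn't reveal. In that case, look for HMG-ADP-ribose and other adducts by LC-MS before and after base.

Without HPLC, run 25 µM accurately quantified peptide to completion with excess NAD+. Around 60 µM nicotinamide, rather than 25, would support uncoupling.

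If it holds, report deacylation rates from product formation, since NAD+ consumption would overstate them. Give the coupling ratio separately, and recheck it if you change sequence or conditions. Try the acetylated version of the same peptide too, which should give about one deacetylated peptide per nicotinamide. If that also falls short, check calibration and peptide recovery.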